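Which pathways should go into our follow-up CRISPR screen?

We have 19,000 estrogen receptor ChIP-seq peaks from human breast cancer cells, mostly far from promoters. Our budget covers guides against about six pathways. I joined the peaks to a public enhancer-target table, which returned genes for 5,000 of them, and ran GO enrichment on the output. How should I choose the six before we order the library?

Redo the ranking first, because your join discarded 14,000 peaks. Target tables are too incomplete for a missing entry to mean that a site does nothing, and the lost signal could keep relevant pathways out of your library. Distance alone is also imperfect, since enhancers can skip genes.

Match peaks within 5 kb of a start site to the closest gene. For the others, use DNase and CAGE enhancers pooled across cell types, with promoter windows removed. Do not stretch them to 1 kb, which is more likely to harm than help. Accept all targets from direct ChIA-PET contacts or from CAGE or DNase correlations.

Then make the most important repair: give every peak still lacking a target to the gene with the closest start site.

Run Poly-Enrich with that complete map to account for assigned sequence length. Among terms enriched at FDR < 0.05, collapse redundant ones and choose six that your screen's readout can detect. Cover several genes per pathway, because this permissive map will get some individual targets wrong.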